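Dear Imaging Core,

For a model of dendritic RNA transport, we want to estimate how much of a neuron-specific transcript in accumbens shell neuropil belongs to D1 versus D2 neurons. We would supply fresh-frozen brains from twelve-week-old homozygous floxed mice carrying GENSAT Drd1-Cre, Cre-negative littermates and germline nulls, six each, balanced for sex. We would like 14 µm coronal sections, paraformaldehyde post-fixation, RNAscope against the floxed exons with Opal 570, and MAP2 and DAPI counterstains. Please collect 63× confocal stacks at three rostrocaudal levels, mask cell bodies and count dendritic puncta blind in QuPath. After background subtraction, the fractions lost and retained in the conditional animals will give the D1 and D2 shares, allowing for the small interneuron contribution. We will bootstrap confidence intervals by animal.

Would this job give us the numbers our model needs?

Thank you for the detailed request. The detection side looks well matched to your question. A probe against the floxed exons avoids counting truncated transcripts that survive recombination, provided the target is long enough, and the germline nulls measure background directly. Glial RNA is not a concern for a neuron-specific transcript. Afferent axons could contribute some signal, but restricting counts to MAP2-positive profiles in confocal stacks should keep that small. RNA made before deletion is also unlikely to persist at twelve weeks.

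The harder question is whether the cells that lose the transcript are the adult D1 population. Recombination permanently records any earlier Cre expression. Drd1 and Drd2 expression overlap more in developing striatum than in adults, and the shell retains some cells expressing both. Any neuron that briefly expressed the transgene and matured as a D2 cell would have its RNA credited to D1. Conversely, coverage differs among GENSAT founder lines, and D1 neurons that escape deletion would have their RNA credited to D2. Unnoticed germline recombination could further distort the comparison by removing one allele everywhere.

Neither control group reveals which cells recombined, and MAP2 cannot distinguish the two kinds of dendrite. Because the lost and retained fractions necessarily sum to one, a misassignment would still look tidy. Compensation in spared neurons is possible too, although nothing you describe particularly suggests it.

As written, the job risks measuring shares by Cre history instead of adult cell type. I am fairly sure this needs checking, though I cannot predict the size of the error for your allele. I would add one step before the full run: on adjacent shell sections from conditional animals and littermates, multiplex the floxed-exon probe with Drd1 and Drd2 and quantify it in cell bodies. If D1 somata fall to background while D2 somata retain control levels, your fractions are reasonable estimates. Otherwise, they should not enter the model as D1 and D2 shares.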